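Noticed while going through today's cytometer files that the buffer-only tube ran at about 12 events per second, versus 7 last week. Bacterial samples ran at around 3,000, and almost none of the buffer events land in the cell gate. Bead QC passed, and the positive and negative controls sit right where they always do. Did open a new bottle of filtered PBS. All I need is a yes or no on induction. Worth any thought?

No, go ahead and call induction against your controls as usual. Twelve events per second is only 0.4% of your sample rate, and almost none fall in the cell gate, so they can't change the answer. The new PBS or ordinary daily variation could easily account for the difference.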